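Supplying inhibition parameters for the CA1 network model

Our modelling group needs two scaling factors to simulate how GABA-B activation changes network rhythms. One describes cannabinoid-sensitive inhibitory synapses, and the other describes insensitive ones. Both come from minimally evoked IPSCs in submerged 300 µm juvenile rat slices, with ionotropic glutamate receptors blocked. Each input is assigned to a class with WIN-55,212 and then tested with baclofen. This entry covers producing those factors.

Baclofen follows WIN on the same input, so leftover cannabinoid suppression would selectively distort the sensitive class's factor. Conventional applications of 10 minutes or more leave such suppression, and antagonist reversal keeps CB1 receptors occupied.

1. Record 5 minutes at 0.1 Hz, 32 °C and 10-12 ml/min. Fast flow speeds drug exchange.
2. Deliver 1 µM WIN for only 2 minutes, because partial suppression suffices for assignment. Compare the dip, averaged with failures, against matching baseline windows.
3. Rinse without antagonist for about 5 minutes. Require stable baseline amplitudes, rinsing longer or rejecting the cell otherwise. Evidence for reversibility is sparse, so check every input.
4. Give 10 µM baclofen for 5 minutes. Divide the mean from minutes 3-5 by the recovered control mean, then average these ratios within each class.
5. Substitute 5 µM CGP55845, since reversal argues against rundown.
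6. Include baclofen-first controls if the model assumes independent receptors, because functional recovery cannot exclude residual WIN.

Never export the WIN dip as maximal CB1 inhibition, which it probably underestimates.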